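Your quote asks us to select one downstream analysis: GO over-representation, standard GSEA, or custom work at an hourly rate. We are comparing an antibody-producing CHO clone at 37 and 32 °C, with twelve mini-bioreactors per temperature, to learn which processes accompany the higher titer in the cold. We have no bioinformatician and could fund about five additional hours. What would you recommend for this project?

I would buy the custom hours and ask for a preranked GSEA with a short interpretation. Five hours should be enough if differential expression is already included, but ask for a capped quote.

Cooling will probably change thousands of genes, so GO over-representation would depend heavily on the cutoff. Standard GSEA normally shuffles sample labels, which can mislead when replicates are very tight, as reactors of one clone may be. Its gene scores then grow with read count, so a few abundant, changed genes can make otherwise unchanged pathways look significant, even with twelve replicates. Have them check gene dispersions (variability between replicates) and plot signal-to-noise against mean count first. A steadily widening spread indicates this bias.

Ask them to rank all expressed genes by shrunken log2 fold change and run fgsea on Hallmark and Reactome sets of 15 to 500 genes, using mouse orthologs and FDR below 0.05. Because this test can be optimistic for co-regulated genes, request a cross-check with camera and heatmaps of the driving genes, along with an unweighted run to see which hits hold up. Have them merge redundant terms and look specifically at secretion, protein folding, cell cycle and metabolism.

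If their standard GSEA is already preranked, or they will switch to gene set permutation, take that and spend the hours on interpretation.

Send them your heavy and light chain sequences to add to the reference before mapping, along with titers and viable cell densities. These help distinguish more antibody mRNA from better translation or secretion, or simply longer culture survival.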